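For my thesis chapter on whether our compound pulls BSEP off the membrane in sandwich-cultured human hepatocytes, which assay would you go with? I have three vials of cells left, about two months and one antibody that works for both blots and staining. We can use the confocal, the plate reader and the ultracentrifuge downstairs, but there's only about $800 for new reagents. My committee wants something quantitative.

I'd use quantitative confocal immunofluorescence. It addresses location directly, needs few cells and uses the antibody you have. Fractionation would consume your vials and separate canalicular membrane from endosomes imperfectly, while biotinylation reagents reach sealed canaliculi poorly.

- Use the first vial for a pilot, leaving two for repeats. Seed collagen-coated, imaging-grade 96-well plates at about 50,000 to 70,000 viable cells per well, overlay with Matrigel and treat around day five, once canaliculi have formed.
- Compare vehicle with three nontoxic concentrations at roughly 30 minutes and two hours, in triplicate. Pilot estradiol 17β-glucuronide at 50 to 200 µM or taurolithocholate at a few micromolar as positive controls, since both are better established in rat cells.
- Fix in 4% paraformaldehyde for 15 minutes, permeabilize with 0.2% Triton and stain for BSEP overnight. Add fluorescent phalloidin to outline canaliculi cheaply. Keep calcium in the washes before fixation so the junctions stay closed.
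- Collect five to eight short z-stacks per well at 63×, with fixed, unsaturated settings, choosing fields blind on the actin channel.
- Divide background-subtracted BSEP intensity in the canalicular mask by that in a surrounding 2 µm band. Record canalicular area too, since collapse can mimic internalization. If your compound disrupts actin, buy a ZO-1 antibody for the mask.

Blot parallel wells for total BSEP, since unchanged abundance with a falling ratio supports redistribution. Allow two weeks for the pilot, three for repeats and the rest for analysis. Treat each thaw as one replicate, counting the pilot only if the protocol stays the same, and state whether the vials share a donor.

Plates, phalloidin, secondary antibody and a control compound should fit your budget if you already have culture supplies. Spend anything left on a fluorescent bile acid export assay. It is useful support, or a fallback if staining fails, but cannot distinguish inhibition from internalization.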